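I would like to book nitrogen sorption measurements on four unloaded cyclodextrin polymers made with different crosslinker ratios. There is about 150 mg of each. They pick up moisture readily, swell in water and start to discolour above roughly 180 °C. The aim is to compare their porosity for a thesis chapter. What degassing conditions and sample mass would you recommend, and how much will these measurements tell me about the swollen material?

I'd degas at 80 °C under vacuum for 16 to 24 hours and use nearly all 150 mg of each, as the powder is recoverable. The results will describe dry porosity but say little about the swollen network, whose spaces often collapse on drying.

1. Dry all four identically beforehand, since drying history affects porosity, and send them in sealed vials.

2. Hold at 40 °C for an hour, then ramp slowly to 80 °C. Extend the time if the pressure still rises with the pump isolated. Backfill with nitrogen and use the degassed mass.

3. Run one sample first, requesting a full isotherm at 77 K and a filler rod. These polymers often have only a few square metres per gram, giving under 1 m² in your tube, which is marginal for nitrogen. In that case, use krypton for surface area, and consider carbon dioxide at 273 K for narrow micropores.

4. Repeat one measurement so you know which differences are meaningful.

For the swollen state, measure equilibrium water uptake on the recovered powder, using about 20 mg in triplicate. Soak for 24 hours, centrifuge, remove free water and weigh. That will probably distinguish your crosslinker ratios better than BET area. If you need wet pore sizes, try DSC thermoporometry.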